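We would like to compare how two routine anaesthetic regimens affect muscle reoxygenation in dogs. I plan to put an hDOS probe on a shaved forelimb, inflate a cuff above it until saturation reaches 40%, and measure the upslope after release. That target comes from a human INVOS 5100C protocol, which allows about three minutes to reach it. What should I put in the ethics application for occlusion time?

Desaturation rates depend on the instrument reporting them. In healthy young human forearms, hDOS falls about half as fast as that INVOS and recovers more slowly, so three minutes ends near 60%. The gap is not established in dogs, but allow for it, because waiting for 40% could mean a much longer occlusion than you intend.

Look first for canine values from hDOS with your probe spacing and muscle. If you find none, request a pilot in a few dogs. Subject to veterinary approval, start from the human procedure of 3 minutes at 50 mmHg above systolic, and verify that the paw pulse disappears. Compare the first-minute slope, minimum and upslope with the borrowed figures, ideally repeating with an INVOS on that muscle 30 minutes later. Keep only figures that agree within the variation among dogs. This detects a large mismatch but leaves its cause open.

A fixed duration may make upslopes more variable and is not proven better than a target, but it does cap cuff time. Apply for 3 minutes, with the same device and site for both regimens.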